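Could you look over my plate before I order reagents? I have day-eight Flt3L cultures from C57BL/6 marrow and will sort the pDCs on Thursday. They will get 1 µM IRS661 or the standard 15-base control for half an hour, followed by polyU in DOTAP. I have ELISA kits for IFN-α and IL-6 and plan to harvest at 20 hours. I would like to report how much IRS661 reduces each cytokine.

Change the control before you order. That 15-mer can induce both cytokines in mouse pDCs at your dose. It can also boost polyU-driven IL-6 while barely moving polyU-driven IFN-α, so you could overstate IL-6 inhibition without noticing. The evidence is limited, but wells containing the 15-mer without polyU would let you check.

Buy two scrambles of IRS661 to screen. Each should be a fully phosphorothioated 20-mer with the same base composition, no 5′ inhibitory motif, no CpG and no guanine runs.

On Thursday, run vehicle, each scramble and IRS661, with all oligos at 1 µM, in medium, DOTAP alone and polyU–DOTAP. Do both ELISAs on everything. Keep a scramble only if, across independent cultures, it leaves baseline unchanged and closely matches vehicle under stimulation. Discard one that stimulates. If one inhibits, reduce its dose and that of IRS661 together.

Finally, subtract the unstimulated vehicle value from each response and compute 1 − (IRS661 / vehicle). Substituting the scramble for vehicle should give essentially the same answer.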